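A colony immunoblot is meant to show how much protein yeast secrete. With Pichia's methanol-inducible promoter, omitting methanol ought to give a blank, yet strong secretors can stain fully. Probably a trickle of expression builds up and saturates the stain. In general, sensitive detection can make a nearly silent gene look active.

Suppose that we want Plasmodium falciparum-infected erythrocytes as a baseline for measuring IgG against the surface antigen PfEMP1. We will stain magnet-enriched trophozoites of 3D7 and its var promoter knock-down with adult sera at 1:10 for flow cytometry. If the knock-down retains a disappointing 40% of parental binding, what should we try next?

Again the blank relies on an inactive promoter, and whatever slips through will raise it.

| Role | Yeast | Parasite |
|---|---|---|
| Assumed zero | No methanol | Knock-down |
| Probable remnant | Secreted protein | Surface PfEMP1 |
| Detector | Amplified stain | Immune IgG |
| Better blank | Empty vector | Knockout of the trafficking protein SBP1 |

Assigning the whole 40% to other antigens would probably overstate them about twofold, a size particular to this parasite assay.

Try a matched SBP1 knockout next. Without one, clear the remaining PfEMP1 from the knock-down enzymatically:

- Test 0, 5 and 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibit, wash and stain, looking for a plateau.
- Stay low. Most PfEMP1 is cleaved at 10 µg/mL, which reportedly spares RIFIN antigens, whereas 1 mg/mL removes them too.
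- Subtract the plateau signal from the untreated parent's to estimate binding to PfEMP1.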